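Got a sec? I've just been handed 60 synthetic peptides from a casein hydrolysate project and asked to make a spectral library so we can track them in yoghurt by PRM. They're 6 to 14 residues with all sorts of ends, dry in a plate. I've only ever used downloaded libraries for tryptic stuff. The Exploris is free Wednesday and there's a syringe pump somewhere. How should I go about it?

I'd run them as pools by LC-MS on your intended PRM gradient. That gives you retention times too, and is much quicker than 60 infusions.

- Before Wednesday, spin the plate and dissolve to about 1 mM in 30% acetonitrile, using DMSO for stubborn ones. Make three pools of 20, separating isomers and near-identical masses.
- Dilute in 2% acetonitrile with 0.1% formic acid, add iRT standards, and inject about 100 fmol each for nanoflow, or a few pmol for analytical flow.
- Start with DDA from m/z 250 to 1,700, allowing charges 1 to 4. Tryptic methods usually reject 1+, which may be the main ion for many of yours.
- Search against your 60 sequences without enzyme specificity, including any phosphorylation, and import into Skyline.
- Run PRM on each observed charge state at 30,000 resolution, testing NCE 10, 15, 20, 25, 30, 35 and 40 separately, since non-tryptic optima vary widely. Add finer steps from 12 to 18 for multiply charged ions with more charges than Arg, Lys and His residues. Their spare proton promotes cleavage, so they can work best in the mid-teens.

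Build the library from each peptide's best charge and energy, keeping four to six fragments, preferably three residues or longer. Choose the energy that makes the fifth strongest of these most intense, even if precursor remains. Proline-rich casein peptides may offer fewer.

Finally, spike the pools into yoghurt extract to check interference and retention, with blanks before any real samples. If a peptide is missing, inject it alone without the trap, as short polar ones can wash through. Save the syringe pump for any that still don't appear.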